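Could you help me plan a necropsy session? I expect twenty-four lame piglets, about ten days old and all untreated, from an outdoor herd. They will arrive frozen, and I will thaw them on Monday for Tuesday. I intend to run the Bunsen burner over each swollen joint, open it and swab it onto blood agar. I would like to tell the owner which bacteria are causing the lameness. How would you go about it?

Put 70% alcohol on the skin first, and then flame it for 2–4 seconds. Open the joint with a sterile blade and swab the synovial membrane. With the burner alone, roughly two in three swabs from thawed piglets give a mixture of organisms, which makes a cause hard to name. Adding alcohol makes that about half as common, so plan on nearly one in three. Healthy-looking joints often grow bacteria too. Base your answer to the owner on pure, moderate or heavy growth from joints that also show inflammation.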